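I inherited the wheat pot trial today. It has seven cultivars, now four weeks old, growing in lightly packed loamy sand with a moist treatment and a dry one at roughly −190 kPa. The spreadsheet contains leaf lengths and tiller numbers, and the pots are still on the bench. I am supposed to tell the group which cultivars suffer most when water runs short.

Drier soil is also stronger soil. Despite light packing, mine could have climbed from 0.3 to around 1 MPa, and 0.75 MPa curbs leaves and tillers in well-watered wheat. My ranking might largely reflect root impedance.

I will check both treatments with a small cone penetrometer, then grow these cultivars in wet, fertilised sand columns, with and without 17 kg on a 14 cm disc. Similar proportional leaf shortening and cultivar order would implicate hardness, though indirectly. Until then, I can report only sensitivity to soil drying.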